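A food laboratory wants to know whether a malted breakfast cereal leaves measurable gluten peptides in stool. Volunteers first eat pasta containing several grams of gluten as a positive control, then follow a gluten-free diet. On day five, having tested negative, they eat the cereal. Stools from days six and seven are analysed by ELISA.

Record these positives as indeterminate, and add a pasta-only group with identical sampling and negative-stool requirements. Gram doses are excreted intermittently, so peptides can return after several negative days, a week or more after eating, at levels resembling a small fresh dose.

Let c be the probability of that return and p the probability of detecting the cereal. A volunteer stays negative only if neither happens. Assuming independence, the positive fraction q satisfies 1 − q = (1 − p)(1 − c), giving p = (q − c)/(1 − c). The pasta-only group supplies c. This estimates a group rate, while individual positives remain unassignable.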